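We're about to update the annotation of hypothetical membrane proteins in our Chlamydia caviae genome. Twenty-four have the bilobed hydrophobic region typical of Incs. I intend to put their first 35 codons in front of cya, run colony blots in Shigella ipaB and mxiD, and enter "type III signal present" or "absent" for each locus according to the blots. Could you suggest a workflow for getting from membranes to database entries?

Your membranes will record whatever fusion leaves a colony overnight and binds nearby in detectable amounts. With Inc candidates, that leaves out a lot: most fusions giving no halo are secreted when grown in liquid. In a list this enriched, expect the membranes alone to overlook more than a third of the positives.

Use two tiers. Accept ipaB-only halos straight away, and send every locus without a halo to a broth assay in both strains. Collect exponential cultures, concentrate each supernatant 25-fold relative to its pellet, and probe the paired fractions for Cya. Follow with antibodies to cAMP receptor protein, which must be confined to pellets, and IpaD, which must be present in ipaB supernatants.

Hold back and repeat any locus with failed expression, failed controls or fusion in the mxiD supernatant. For the others, take expression into account. Enter "no signal detected" if nothing is released or a very abundant fusion yields only a trace. If a clear portion is released by ipaB only, give it the same entry as your halo positives: "type III signal recognized by Shigella."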